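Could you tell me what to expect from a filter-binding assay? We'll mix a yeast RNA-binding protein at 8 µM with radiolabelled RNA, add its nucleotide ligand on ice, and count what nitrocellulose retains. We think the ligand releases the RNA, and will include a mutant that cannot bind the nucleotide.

Your count will lump together everything that the filter catches, and such totals overstate the form you care about. Total HIV structural protein in culture fluid can even rise while particle release collapses, probably because unassembled protein is counted too.

Your filter retains aggregates as well as complexes, so counts could fall without weaker binding. With transcription factors, a ligand can free probe just by preventing precipitation. For your protein that is only a suspicion, but the mutant won't settle it, since either effect needs nucleotide binding.

Spin reactions with and without ligand, count the pellets, and filter the supernatants. Solubilization should shrink the pellet without reducing soluble complex. Claim release only if full titrations in cleared solution raise Kd clearly beyond replicate scatter and a nonbinding analogue's effect.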